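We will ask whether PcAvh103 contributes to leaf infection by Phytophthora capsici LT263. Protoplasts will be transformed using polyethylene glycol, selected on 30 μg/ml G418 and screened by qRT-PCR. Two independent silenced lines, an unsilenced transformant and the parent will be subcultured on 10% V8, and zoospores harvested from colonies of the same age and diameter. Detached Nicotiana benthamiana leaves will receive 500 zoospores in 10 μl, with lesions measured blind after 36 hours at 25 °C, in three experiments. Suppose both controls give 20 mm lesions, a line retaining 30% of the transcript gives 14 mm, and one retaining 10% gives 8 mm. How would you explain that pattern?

I notice first that the lesions follow the transcript: 20 mm with normal expression, 14 mm with 30% remaining and 8 mm with 10%. Those are reductions in diameter of 30% and 60%. Before crediting the effector, I want to consider whether the silenced lines are simply sickly, since protoplasting, selection and silencing can all leave a Phytophthora line less vigorous.

How sick would they have to be? If lesion diameter roughly follows hyphal extension, the stronger line would need to grow at around half the normal rate, which would be obvious on V8. Yet the zoospores come from colonies of the same age and diameter, so the lines have grown comparably. Counting out 500 zoospores also removes differences in spore yield, and the unsilenced transformant shows that transformation and G418 selection do not shrink lesions in themselves. A defect confined to cyst germination could escape those checks, but nothing here points to one.

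I also wonder about insertion effects, or silencing that spreads to a related or neighbouring gene. Two independent lines would each need an unrelated defect that harms infection, spares plate growth and happens to rank with the knockdown, which seems unlikely. Co-silencing would track the knockdown more naturally, but it would need an affected gene that itself matters substantially for infection. With no sign of such a gene, I regard that as the less likely explanation.

I would explain the pattern as a dose-dependent contribution of PcAvh103 to virulence on N. benthamiana leaves. Less transcript presumably means less effector delivered to the host, so the pathogen colonizes less tissue in 36 hours. Weaker suppression of plant defences is a plausible mechanism, although lesion size alone does not establish it. The remaining 8 mm lesion fits residual expression and the action of other effectors.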